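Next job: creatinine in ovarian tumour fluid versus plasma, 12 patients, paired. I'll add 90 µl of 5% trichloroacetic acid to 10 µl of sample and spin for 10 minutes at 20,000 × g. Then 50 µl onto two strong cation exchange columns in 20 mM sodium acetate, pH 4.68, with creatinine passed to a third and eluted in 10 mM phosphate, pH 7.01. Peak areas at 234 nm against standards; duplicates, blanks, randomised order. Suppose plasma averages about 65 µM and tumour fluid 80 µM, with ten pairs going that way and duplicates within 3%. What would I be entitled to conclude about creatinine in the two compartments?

Absorbance at 234 nm is not specific to creatinine, so the question is whether something else could contribute to its peak. To create this difference, a contaminant would have to be enriched in tumour fluid by the equivalent of 15 µM creatinine and follow it through the whole separation. Acid precipitation removes protein, and neutral and anionic compounds pass quickly through the cation exchangers. Creatinine, with a pKa near 4.8, is partly positive at pH 4.68 and is retained, then becomes neutral and elutes at pH 7.01, when stronger bases remain bound. Few compounds would match both the transfer window and that charge switch, still less at the required abundance. A plasma mean of 65 µM is also just where it should be. Co-elution is an unlikely explanation.

The tenfold dilution gives about 6.5 and 8 µM in the extracts, comfortably measurable, and both sample types receive the same treatment. The difference of about 23% is far larger than the 3% duplicate variation, while randomisation protects against drift. Ten of twelve pairs in one direction gives a two-sided sign-test p of about 0.04.

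I could conclude that creatinine is modestly higher in the collected tumour fluid than in paired plasma, by about 15 µM on average, or a ratio of about 1.2. I would report that as a real concentration difference with its paired confidence interval, leaving its cause open.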